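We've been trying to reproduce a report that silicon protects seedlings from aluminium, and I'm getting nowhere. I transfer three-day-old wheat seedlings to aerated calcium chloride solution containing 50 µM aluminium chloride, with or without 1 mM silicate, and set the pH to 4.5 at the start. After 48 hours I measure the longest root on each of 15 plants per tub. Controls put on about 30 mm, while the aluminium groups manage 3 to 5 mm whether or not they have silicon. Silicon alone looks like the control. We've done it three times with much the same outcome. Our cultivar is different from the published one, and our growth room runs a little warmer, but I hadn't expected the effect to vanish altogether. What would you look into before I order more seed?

My best bet is that 50 µM aluminium is too harsh for your cultivar. At nearly 90% inhibition, modest protection could be invisible. Try 0, 2.5, 5, 10, 20 and 50 µM with and without silicon, in replicate tubs, and look for rescue around half inhibition. Match the paper's calcium concentration, since lower calcium increases toxicity.

Next I'd check the solutions. Dilute the silicate and acidify it before adding aluminium, because concentrated silicate polymerises when neutralised. Check pH and renew daily. Protective aluminosilicates form poorly at pH 4.5 and below, so also try 4.8, with matched controls.

Finally, copy any silicon pretreatment or solution ageing in the paper. If there's still no rescue at intermediate inhibition, order their cultivar and run it alongside yours.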